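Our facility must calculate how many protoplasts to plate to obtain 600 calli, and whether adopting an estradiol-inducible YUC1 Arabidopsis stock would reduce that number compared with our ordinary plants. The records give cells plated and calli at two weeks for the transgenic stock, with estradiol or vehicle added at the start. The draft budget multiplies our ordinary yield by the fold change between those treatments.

The required cell number is N = 600/E, where E is calli per protoplast plated.

Let W be wild-type efficiency. An uninduced construct may still express some YUC1, multiplying efficiency by L. Total expression after induction multiplies it by I. Assuming estradiol itself has no effect, the recorded fold change is

R = WI/WL = I/L.

The budget's estimate, WR, therefore equals the true induced yield, WI, only if L = 1. A helpful leak makes L greater than one, so the budget understates the yield and could reject a stock that works without any inducer.

Recovering I and L requires measuring W. Plate both genotypes in parallel, untreated and with 0, 0.1, 1 or 5 µM estradiol in matched DMSO. Because I can depend on timing, dose at plating or just before first divisions. For every treatment, including zero, calculate

G = E(transgenic)/E(identically treated wild type).

Use three isolations as blocks and correct for multiple comparisons. Among treatments with G reliably above one, budget from the highest E. The optimum is not established across lines, so confirm yours with a fresh isolation.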